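Can including more observations make an effect look smaller? People trained on a repeating sequence of key presses slow down when it is replaced, but begin adjusting within a few repetitions. Averaging the entire test block probably understates their initial stumble.

Likewise, mice can be tested on whether they refrain from poking for water when a warning tone sounds. Many dash through the chamber, probably with no intention of drinking, and scoring those visits blurs their ability to tell tones apart. Both scores blend observations that carry an effect with others that weaken it.

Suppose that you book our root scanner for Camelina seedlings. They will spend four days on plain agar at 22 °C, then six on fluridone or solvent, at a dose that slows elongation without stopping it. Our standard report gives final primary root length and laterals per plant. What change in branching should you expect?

That report merges root formed before and after dosing, much as the mouse score merges kinds of visit. Its endpoint also folds early and late responses together, as the test block does. It could show little change, or a net loss, despite real stimulation.

In Arabidopsis, transfer to fluridone produces additional laterals on pre-existing root, apparently through transiently raised auxin, and fewer on new root. Higher density there isn't solely a length artefact. We can only suspect this in Camelina, so we recommend a pilot. Mark the tips at transfer, scan every day, and request counts and lengths for both zones against their solvent equivalents. Look first at days three to four. If Camelina behaves similarly, you should see a surplus above the mark that totals or new growth alone could conceal.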